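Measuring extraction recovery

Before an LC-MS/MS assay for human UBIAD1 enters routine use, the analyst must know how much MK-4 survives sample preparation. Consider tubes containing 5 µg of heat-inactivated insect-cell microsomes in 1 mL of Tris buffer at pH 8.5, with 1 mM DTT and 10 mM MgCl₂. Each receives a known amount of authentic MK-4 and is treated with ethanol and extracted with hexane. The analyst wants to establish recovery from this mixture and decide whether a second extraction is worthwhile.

Magnesium needs special attention when active UBIAD1 microsomes are forming the product, because it lowers MK-4 synthesis from GGPP while raising synthesis from the shorter donors. Here the microsomes are inactivated and the MK-4 is supplied ready-made. There is no reaction to suppress, so a conventional recovery experiment in the stated buffer is appropriate.

1. Choose low, middle and high amounts of MK-4 spanning the intended working range. Prepare at least three replicates per condition, and shield them from light, which degrades vitamin K.
2. Spike the first set before adding ethanol and hexane. These samples experience all the losses of preparation.
3. Extract a second set without MK-4, then spike the finished extracts. These represent complete recovery in the same matrix.
4. Prepare a third set in clean injection solvent. Also extract an unspiked blank to reveal background or interfering peaks.
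5. Bring all samples to the same final solvent and volume. For this experiment, add the internal standard after extraction, so that it does not cancel the loss being measured.
6. Measure the analyte-to-standard peak area ratios. Percentage recovery is 100 × (mean of the first set / mean of the second). Dividing the second set by the third gives a matrix factor normalised to the internal standard.
7. Repeat with two pooled hexane extractions. Adopt the extra extraction if it usefully improves recovery or precision.

A shortfall in the first set should be read in the usual way, as loss during handling. Incomplete mixing, adsorption to tubes and light exposure are the first things to examine.

The resulting figure describes sample preparation alone. Laboratories differ over the best conditions for the active enzyme, so magnesium and pH should be checked when synthesis assays begin. The recovery work can proceed without those checks.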